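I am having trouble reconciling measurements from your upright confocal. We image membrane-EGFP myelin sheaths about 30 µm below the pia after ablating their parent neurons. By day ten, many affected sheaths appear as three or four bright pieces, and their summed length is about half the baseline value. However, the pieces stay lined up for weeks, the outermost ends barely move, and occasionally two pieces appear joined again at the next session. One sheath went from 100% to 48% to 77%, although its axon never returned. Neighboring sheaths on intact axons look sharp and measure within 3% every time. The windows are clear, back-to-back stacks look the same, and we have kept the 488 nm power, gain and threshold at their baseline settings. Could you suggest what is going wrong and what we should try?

Most likely the sheaths are still continuous, and the confocal is missing their thinner stretches. After axon loss, myelin can collapse into bright swellings joined by faint membrane that two-photon imaging can often still detect. That would explain the fixed ends, aligned pieces and apparent regrowth. Healthy neighbors stay well above threshold, so they cannot reveal this error.

First, reopen the raw slices of the 48% sheath with the contrast raised. Compare intensity along the gaps with the background alongside. A consistent ridge of signal indicates a connection.

The size of the error is uncertain, so next session, image the same affected and healthy sheaths by confocal and by two-photon at 920 nm. If the gaps fill in, use two-photon from baseline onward, with power and threshold set on sheaths that have lost their axons.

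Without a two-photon, take your standard stack plus a more sensitive one, with the pinhole at 1.5 to 2 Airy units, four to eight averages and modestly higher power, letting the swellings saturate. If the gaps remain dark, bleach one piece and watch for several minutes. Recovery while its neighbor dims shows shared membrane, though no recovery is less conclusive. The fallback is anti-GFP and MBP staining, or electron microscopy.

Some breaks may be real, particularly where gaps stay empty and pieces drift or disappear. For now, report length along the path between the outer tips, with the bright fraction as a separate measure of beading, and treat the summed length as a likely lower bound on what remains.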